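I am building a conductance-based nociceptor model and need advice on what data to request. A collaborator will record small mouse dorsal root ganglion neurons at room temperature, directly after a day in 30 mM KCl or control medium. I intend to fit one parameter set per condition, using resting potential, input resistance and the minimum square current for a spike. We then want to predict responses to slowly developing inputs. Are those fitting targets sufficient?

Neurons treated this way need more ramp current and produce fewer spikes under strong steps, while their step rheobase mostly stays close to control. A model could therefore match your targets and still get slow inputs wrong.

Request 1 s ramps and 1 s steps from −60 mV in every cell, spaced 10 pA apart up to 1 nA. Ask for spike counts at each whole multiple of step rheobase through four, together with the absolute currents.

Make sure that cells which spike to steps but fail on ramps reach you. Summarize ramp rheobase once with those failures at 1 nA and once among responders. The 1 nA entry reflects the stimulus limit, so apply the same limit and scoring to a simulated population instead of fitting it as a true threshold.

Let sodium conductance vary, since sodium current falls in treated mouse cells. That probably explains the reduced firing, but leave leak and potassium conductances free because they may contribute. Add ramp thresholds, failure fractions and strong-step counts to your targets before fitting.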